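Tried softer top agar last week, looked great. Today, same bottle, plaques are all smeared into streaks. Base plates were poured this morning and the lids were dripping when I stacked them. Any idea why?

It's almost certainly water. Freshly poured plates release moisture, and dripping lids add more, so a film of liquid carries phage across the lawn while the plaques are forming. Softer top agar is less forgiving of this, and since the same bottle worked last week, I'd keep the recipe.

Next time, pour the bases a day or two ahead and leave them at room temperature. If you need them the same day, dry them with the lids ajar for 20 to 30 minutes in a flow hood, or 30 to 60 minutes inverted and ajar at 37 °C. The surface should have no visible droplets or wet film, but stop before it wrinkles. Cooling the agar to about 50 °C before pouring cuts condensation considerably, and any wet lids can be shaken off or swapped for dry ones.

The other possibility is that the overlay moved before it had set, or slid on the wet base. Give it 20 to 30 minutes on a level bench before stacking. Then incubate inverted if it's firm enough, or upright with dry lids if it's very soft, around 0.3%. Make sure the bottle is completely melted and mixed too, because pouring from a partly melted one can give a weaker gel.

You can often tell which happened from today's plates. Comet tails or runs across an intact lawn point to surface water, while a wrinkled, torn or lopsided lawn means the overlay slipped. To check, plate the same dilution on one fresh base and one dried base. If the dried one still smears, make a new bottle of top agar, and if necessary raise the agar by about 0.1 percentage points.

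Don't trust a titer from the streaked plates, since spreading phage can seed extra plaques, and replate before picking anything you need to be clonal. Your phage stock should be fine, so you can repeat as soon as you have dry plates.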